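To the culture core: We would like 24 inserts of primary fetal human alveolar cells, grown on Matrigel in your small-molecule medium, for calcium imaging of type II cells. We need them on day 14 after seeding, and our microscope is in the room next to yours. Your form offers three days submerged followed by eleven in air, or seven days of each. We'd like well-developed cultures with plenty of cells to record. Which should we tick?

Thank you for the request. People generally worry about live inserts suffering in transit, but yours will only travel next door.

The real trade is in how a fixed period gets divided between producing cells and maturing them. Extra maturation sounds like a gain, but when the two stages prefer different conditions, it is paid for out of the time in which a late-arising population would have grown.

On day 3 your inserts will look finished, because type I-like cells will have covered them. The HTII-280+ type II cells mostly come afterwards, gathering on top of that layer. It may serve as their niche, though this hasn't been established. The first option would give them less favourable conditions just as they begin to accumulate, so you would get fewer recordable cells per field. We can't say how many fewer without measuring it in your lot.

Please tick seven and seven. Type II cells build up better submerged, so we will leave medium in both chambers through day 7, regardless of confluence, and feed every two to three days. We will then remove the apical medium for a week to mature junctions and surfactant production. This is the workable short schedule. If your date can move, we would prefer to lift on day 14, near the type II peak, and hand over the inserts between days 21 and 28.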